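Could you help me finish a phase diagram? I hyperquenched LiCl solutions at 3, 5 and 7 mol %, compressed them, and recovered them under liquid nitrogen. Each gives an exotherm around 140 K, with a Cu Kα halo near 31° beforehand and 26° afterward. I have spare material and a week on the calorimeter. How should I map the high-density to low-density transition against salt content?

Most people would first overlay those patterns on pure water's. However, a salt-dominated glass becomes mobile and sheds its densification at about the temperature where water transforms, so the endpoints can match without any polyamorphism. I would count glass transitions instead.

Add pure water and a concentrated reference. Warm each glass to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. Scan at 30 K/min just beyond the exotherm, avoiding crystallization. Hold at 128 K for 30 minutes, cool, and scan again.

Concentrate on the first scan. A separate transition near 120 K, replaced by a different one on rescanning, supports polyamorphism. If both scans share the reference's large step near 140 K, report continuous relaxation. Finding that step only in the rescan settles nothing, since polyamorphic samples can show it too.

Then take diffraction patterns every 2 K, expecting coexisting halos for a transition and drift for relaxation. I suspect your 7 mol % glass relaxes, but the boundary is thinly supported and labs disagree, so locate it yourself.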